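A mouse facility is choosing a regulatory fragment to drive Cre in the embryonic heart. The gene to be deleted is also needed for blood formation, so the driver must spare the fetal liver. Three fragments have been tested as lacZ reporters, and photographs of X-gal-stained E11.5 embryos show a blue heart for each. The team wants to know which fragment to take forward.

Colour seen from outside combines reporter product, natural pigment and neighbouring tissue. The liver is rich in blood and lies immediately under the heart, so its blue could plausibly be obscured or assigned upward. Thus "heart alone" and "heart plus liver" can yield equally clean photographs. Separating them requires a view inside, so section embryos for all three fragments through both organs. A section shows only the product that survives processing, so embed without xylene, which can dissolve it, and confirm that the heart stays blue. Then favour fragments whose liver cells, erythroblasts included, are unstained across independent embryos.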